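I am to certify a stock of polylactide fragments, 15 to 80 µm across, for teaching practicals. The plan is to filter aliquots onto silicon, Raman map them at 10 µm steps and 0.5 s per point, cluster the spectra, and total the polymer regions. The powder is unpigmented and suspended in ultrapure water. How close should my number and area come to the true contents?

Fluorescence is the obvious worry, but there is no pigment or organic debris here to supply much of it.

I am less comfortable with letting successful identification draw each outline. Wherever signal fades towards a boundary, an acceptance cutoff trims the margins and erases faint objects, with nothing to balance the loss.

My half-second spectra will be poorest at fragment rims, so I would probably certify too little plastic. I might see only half the particles and a third of the area, though evidence is thin and labs' results are mixed. Those cannot be correction factors.

Since fast maps tend to read low, I will count and size from a darkfield image, validating its local thresholding against hand-marked fields. Each particle then gets about 20 s of Raman signal near its centre, for identity alone. To check the loss on our instrument, I will also map one field and divide its mapped area by the optical area of confirmed particles.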